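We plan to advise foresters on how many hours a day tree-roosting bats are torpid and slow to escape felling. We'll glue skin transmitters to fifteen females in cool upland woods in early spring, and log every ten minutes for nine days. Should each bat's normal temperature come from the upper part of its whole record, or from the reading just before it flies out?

Use whichever stays independent of what you're measuring. Your second option assumes that one moment is exempt from the state you want to detect, and if it isn't, the comparison quietly cancels part of the effect. Yeast geneticists meet this when they score DNA repair against a control plasmid that needs no repair. The control can itself fail in a mutant, probably because of its chromosome-end repeats, making repair look better than it is.

Your control is the departing bat. If its skin is cold, the cutoff falls, torpid hours pass as normal, and you tell the foresters that bats are alert when they aren't.

In cool conditions, skin can stay cold for days and even at emergence, particularly in early-spring females. That undermines the mode as well. Take your first option: calculate each bat's 80th percentile across all nine days and subtract 3°C, so that 35°C gives a cutoff of 32°C. The rule is serviceable, but hasn't been physiologically validated. Draw the percentile on each trace and check that it sits within the warm spells. If it doesn't, report that bat's torpid hours as a minimum.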